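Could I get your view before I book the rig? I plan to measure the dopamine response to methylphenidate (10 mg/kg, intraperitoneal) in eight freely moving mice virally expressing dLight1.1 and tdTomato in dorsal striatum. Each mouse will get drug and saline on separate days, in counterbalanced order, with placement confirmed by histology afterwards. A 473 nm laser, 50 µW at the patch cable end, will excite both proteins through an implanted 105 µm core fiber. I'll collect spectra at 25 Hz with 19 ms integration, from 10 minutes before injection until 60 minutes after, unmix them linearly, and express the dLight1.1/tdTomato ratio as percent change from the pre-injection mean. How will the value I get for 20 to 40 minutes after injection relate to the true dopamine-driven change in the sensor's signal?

The ratio works if everything except dopamine affects both proteins proportionally. That is reasonable for laser fluctuations and fiber coupling, but less so for bleaching. Your 50 µW through a 105 µm core gives roughly 6 mW/mm² before coupling losses, and 19 ms exposures at 25 Hz do not reduce the dose unless you also gate the laser. Over 70 minutes, appreciable fading is likely. The two proteins have different photochemistry, and 473 nm excites dLight efficiently but tdTomato relatively weakly, so I would expect the green signal to fade faster and the ratio to fall.

Your baseline and measurement windows are centred 35 minutes apart. A drift of 1% would hardly matter, but roughly 5 to 15% is plausible, and methylphenidate probably raises the signal by tens of percent. For illustration, a true 40% rise combined with a 10% downward drift reads as 26%, because 1.40 × 0.90 is 1.26. That loses about a third of the effect, and normalising to the pre-injection mean does not restore it.

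Changes in blood volume could also alter the ratio, since haemoglobin absorbs the two emissions differently. I would expect this to contribute roughly a few percent, smaller than the drug response, and you can inspect the tdTomato spectra for it.

Your value will most likely show a clear increase but underestimate the true sensor change, with saline sessions drifting below zero. Book the rig, but fit each mouse's saline time course, excluding the injection transient, and divide the normalised drug trace by that curve. Record a longer baseline, around 30 minutes, to check that drift matches between days, since the first session may fade faster. Lowering the power or shuttering the laser between sampling periods will reduce the correction needed.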